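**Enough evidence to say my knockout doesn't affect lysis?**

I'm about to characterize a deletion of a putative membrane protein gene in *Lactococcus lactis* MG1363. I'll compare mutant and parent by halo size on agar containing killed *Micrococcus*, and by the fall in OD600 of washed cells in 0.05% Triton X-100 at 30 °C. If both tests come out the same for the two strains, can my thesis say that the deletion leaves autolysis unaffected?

**Best answer:** Related lactococci can match in both Triton and halo assays yet lyse at different rates in plain buffer at 37 °C. That is known from prophage curing in another background, so for your deletion it is a possibility to test.

Split washed, exponential-phase cells from at least three independent cultures per strain into phosphate buffer with and without Triton, at both 30 and 37 °C. Compare percentage OD600 loss after blank subtraction, giving priority to plain buffer at 37 °C. If the strains lyse clearly and equally there too, and no other condition separates them, write "no difference under these conditions".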